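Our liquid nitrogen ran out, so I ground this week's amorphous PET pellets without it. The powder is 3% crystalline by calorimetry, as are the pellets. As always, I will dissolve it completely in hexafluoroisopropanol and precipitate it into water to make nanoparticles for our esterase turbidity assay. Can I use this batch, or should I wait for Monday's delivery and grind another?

Use this batch and make the nanoparticles as usual. Warm grinding is a concern when enzymes receive the ground powder itself, because mobile amorphous PET can become rigid and less degradable with no rise in crystallinity. You are dissolving the powder completely, which removes the chain packing left by the mill. The structure your esterase meets will form afresh during precipitation, so measuring the powder's mobile and rigid fractions would not affect the decision. Keep your precipitation conditions the same and apply your routine checks to the finished suspension.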